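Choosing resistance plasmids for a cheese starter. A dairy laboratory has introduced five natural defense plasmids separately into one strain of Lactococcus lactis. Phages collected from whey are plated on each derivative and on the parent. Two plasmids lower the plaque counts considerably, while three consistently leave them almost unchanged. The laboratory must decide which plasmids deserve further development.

Discarding those three plasmids could waste useful defenses, because infections that release fewer progeny can still produce plaques. Before ranking, measure multiplication in broth for every pair. Infect matched, equally fast-growing cultures at about 0.005 phage per cell. Once phage on the parent has amplified at least a hundredfold, but before it plateaus, remove cells and titer everything on the parent. Calculate protection as log10(parent culture titer / derivative culture titer), using three biological replicates. Evidence for the advantage of broth comes from one enteric defense family, so compare both assays in lactococci.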